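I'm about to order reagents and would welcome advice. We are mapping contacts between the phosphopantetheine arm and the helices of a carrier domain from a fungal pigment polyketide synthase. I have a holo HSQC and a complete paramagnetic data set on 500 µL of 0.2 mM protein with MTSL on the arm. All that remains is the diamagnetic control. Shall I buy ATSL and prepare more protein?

Reduce your existing sample instead. Add 2.5 µL of 200 mM ascorbic acid, which is five equivalents, and incubate for two hours at 25 °C. Verify the pH and complete signal recovery, remeasure, and take Γ₂ = R₂(paramagnetic) − R₂(reduced).

Reduction adds only a hydrogen atom. ATSL changes the cargo enough that the arm may stick in two persistent conformations, doubling the signals nearest the label and distorting your distances. A correct mass cannot exclude this. It may not affect every carrier, so inspect any control for extra peaks against your holo HSQC.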